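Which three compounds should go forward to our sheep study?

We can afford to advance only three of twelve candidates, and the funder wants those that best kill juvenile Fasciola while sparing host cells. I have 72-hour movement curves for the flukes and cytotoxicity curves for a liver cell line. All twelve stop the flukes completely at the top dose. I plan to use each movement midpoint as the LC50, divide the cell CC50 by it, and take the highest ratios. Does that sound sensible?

Best answer: Measure fluke death directly before choosing your three. Those midpoints are motility IC50 values, and juveniles can stay alive, completely still, for days at roughly a thousand times such concentrations. Your ratios could therefore promote strong paralysers over better killers. Rerun the dose series with live and killed controls, stain with fluorescein diacetate and propidium iodide at 72 hours, and fit LC50 values to the confirmed deaths. Then rank by CC50 / LC50. Where killing never reaches half, report the LC50 as above the highest dose tested.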